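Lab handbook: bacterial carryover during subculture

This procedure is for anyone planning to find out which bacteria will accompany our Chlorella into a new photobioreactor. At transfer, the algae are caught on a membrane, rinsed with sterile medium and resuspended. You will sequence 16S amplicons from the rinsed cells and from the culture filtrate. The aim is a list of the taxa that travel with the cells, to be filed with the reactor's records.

Sequencing is sufficient for this job. Imaging becomes necessary when someone wants to separate internal from surface bacteria, particularly with a bleach wash, which can sharply deplete even a true endosymbiont. A bacterium travels with the alga whether it is inside or firmly attached, so that distinction does not affect your list.

1. Sample at least three flasks, so that you can recognize consistent passengers.

2. Filter through a membrane that retains algae and passes free bacteria. Keep the filtrate, since it represents what is left behind.

3. Rinse exactly as you would for a real transfer, because a harsher or gentler wash would sample a different inoculum.

4. Extract and sequence both fractions together with a blank membrane, which reveals contaminants from reagents and handling.

5. Compare each taxon's read share in the two fractions. Consistent presence in rinsed cells indicates carryover, and enrichment over the filtrate supports close association. Taxa seen only in the filtrate are largely left behind.

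6. File the taxa consistently found in rinsed cells, excluding contaminants, as "carried with the cells", and proceed with the transfer.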